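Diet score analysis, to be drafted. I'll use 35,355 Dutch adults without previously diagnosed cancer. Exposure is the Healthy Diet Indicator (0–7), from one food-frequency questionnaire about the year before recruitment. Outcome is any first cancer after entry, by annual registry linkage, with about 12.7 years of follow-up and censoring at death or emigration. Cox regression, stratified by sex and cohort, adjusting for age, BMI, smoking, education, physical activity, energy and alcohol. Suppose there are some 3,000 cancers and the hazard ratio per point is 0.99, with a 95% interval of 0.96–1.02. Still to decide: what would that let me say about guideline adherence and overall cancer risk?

The obvious reading is that closer adherence is not associated with overall cancer risk. The estimate is 1% lower hazard per point, with an interval from 4% lower to 2% higher. With some 3,000 cancers, this is a fairly precise null. Assuming a log-linear relation, a three-point difference gives a hazard ratio of about 0.97, with an interval of roughly 0.88–1.06.

The main thing that could undo it is measuring diet only once. Questionnaires misclassify intake and diets drift over 12.7 years, and both tend to pull an association toward 1. How much could that hide? As a rough illustration, if only half the true log hazard ratio survived, the corrected estimate would be about 0.98 per point, with an interval of about 0.92–1.04. That still shows no association, though it leaves more room for a modest benefit. To conceal a large effect, such as 15% lower hazard per point, the score would have to retain only about a quarter of the signal even at the most favourable end of my interval. That is a pessimistic assumption for a questionnaire measuring habitual adult diet. Measurement error therefore belongs in the limitations, but gives me no reason to read 0.99 as evidence of protection.

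The null reading holds, stated for the score as measured and for all cancers combined. I won't extend it to individual cancer sites, other diseases or lifelong diet, which this estimate doesn't address.

The draft will read: "In this Dutch cohort, greater adherence to the WHO dietary guidelines, measured by the Healthy Diet Indicator at recruitment, was not associated with overall cancer incidence (hazard ratio per point 0.99, 95% confidence interval 0.96–1.02). The results argue against a large reduction in risk across the range of adherence observed, although a modest one cannot be excluded."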